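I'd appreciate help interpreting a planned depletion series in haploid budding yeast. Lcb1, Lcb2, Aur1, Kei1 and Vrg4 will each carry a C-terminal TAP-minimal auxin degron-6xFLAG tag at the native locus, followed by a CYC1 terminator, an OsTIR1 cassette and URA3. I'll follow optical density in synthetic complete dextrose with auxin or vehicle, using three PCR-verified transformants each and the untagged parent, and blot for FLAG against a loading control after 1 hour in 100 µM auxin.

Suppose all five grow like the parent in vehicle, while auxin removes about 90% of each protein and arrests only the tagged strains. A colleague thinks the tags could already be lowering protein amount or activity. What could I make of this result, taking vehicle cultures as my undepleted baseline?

I start with what optical density responds to, which is whether cells have enough sphingolipid synthesis and Golgi GDP-mannose transport to keep growing. Above that threshold, growth says little about protein amount. With spare capacity, a strain holding half its normal activity could grow just like the parent. The FLAG blot cannot fill the gap, because the parent gives no band. If your colleague were right, I could see exactly the results you describe.

How likely is a hidden deficit? The tag is large, and the CYC1 terminator replaces the native 3' UTR, so either could alter abundance. More importantly, ordinary OsTIR1 can degrade tagged proteins without added auxin, sometimes substantially. Normal growth excludes a crippling loss, but a roughly twofold reduction in some of these five is quite plausible. Independent transformants would all share it. If vehicle cells held 40% of the native amount, for example, your apparent 10% remainder would really be 4%.

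I also wonder whether auxin itself could cause the arrest. The unaffected parent argues against toxicity, and arrest accompanying protein loss across five strains makes depletion much the likeliest cause.

I would therefore conclude that each fusion supports normal growth in this medium, and that auxin removes about 90% of what was present, leaving too little for growth. I would not call the vehicle cultures undepleted, or infer how much of the native level cells need. To establish that baseline, compare FLAG in vehicle with the same tagged alleles lacking OsTIR1, which reveals basal degradation. Then compare with the parent by targeted mass spectrometry or native antibodies to capture tag and terminator effects. Myriocin sensitivity for Lcb1 and Lcb2, aureobasidin A sensitivity for Aur1 and Kei1, and glycosylation for Vrg4 would expose hidden activity deficits. If basal degradation is substantial, use inducible OsTIR1 or OsTIR1(F74G) with 5-Ph-IAA.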